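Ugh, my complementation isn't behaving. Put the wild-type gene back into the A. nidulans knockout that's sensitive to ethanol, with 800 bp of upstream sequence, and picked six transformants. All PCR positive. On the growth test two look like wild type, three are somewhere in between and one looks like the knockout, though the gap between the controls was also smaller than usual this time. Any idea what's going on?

Most likely the complementation has worked and you're seeing normal variation between transformants. Unless you targeted the construct, each has its own integration site and copy number, and PCR can be positive even when the gene is truncated. Two wild-type-like strains are encouraging, but with the controls so close, I wouldn't trust the ranking yet.

Repeat the test first, since the narrow gap suggests ethanol was lost. Streak all six to single colonies twice to remove any untransformed cells, then spot equal numbers of fresh conidia in triplicate, with both controls on every plate. Add ethanol to agar cooled to about 50 °C, use the plates that day, and bag each dose separately. Try your usual dose and one either side.

If the controls separate and the intermediates resolve, it was the assay or mixed colonies. If the differences persist, PCR across the whole cassette and check copy number by qPCR or Southern. Two independent, intact transformants with full rescue are good evidence, though you should report all six.

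If even the best two rescue only partly, 800 bp may be missing regulatory sequence. Put a single copy back at the native locus, ideally in an nkuA deletion background, or rebuild with about 1.5 kb upstream and 500 bp downstream. Include a marker-only control, since auxotrophies can themselves affect growth.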